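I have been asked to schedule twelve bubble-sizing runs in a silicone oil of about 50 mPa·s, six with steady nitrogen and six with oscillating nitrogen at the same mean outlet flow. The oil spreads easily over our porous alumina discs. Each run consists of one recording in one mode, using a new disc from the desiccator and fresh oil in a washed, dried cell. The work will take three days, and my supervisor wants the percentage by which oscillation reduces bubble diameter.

Can I shuffle the order? I would hesitate if the recordings shared a diffuser. In a viscous liquid that wets the pores, oscillation can leave a diffuser making smaller steady bubbles afterward, probably because the reverse strokes draw liquid inside. That may last until the diffuser is dried, so on a shared disc I would have to collect all the steady data first.

Here, though, every recording gets its own dry disc, and that disc only ever sees one mode. No steady measurement can inherit pores wetted by an earlier oscillatory run. The cell and oil start afresh too.

What remains is ordinary variation among discs and over three days, including room temperature changing the viscosity. Randomization handles that well. I will run two of each mode per day, draw their order at random and assign discs at random. In each run I will log the temperature and let bubble size settle before recording.

Then I will average the runs' number-mean diameters within each mode and report 100 × (1 − oscillatory/steady), with uncertainty based on runs as replicates and days as blocks.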